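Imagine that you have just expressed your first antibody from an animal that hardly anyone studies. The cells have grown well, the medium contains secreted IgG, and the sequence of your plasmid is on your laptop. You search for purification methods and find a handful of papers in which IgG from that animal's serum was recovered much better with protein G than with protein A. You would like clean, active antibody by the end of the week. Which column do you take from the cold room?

Ask first what went onto the columns in those papers. Serum may contain several subclasses, and your cells make just one. The preference of the mixture cannot settle the behaviour of yours. Flying foxes illustrate this nicely: their serum IgG favours protein G, yet recombinant black flying fox IgG1 comes off either resin as functional antibody. Differences among subclasses could explain that, although the explanation remains untested.

So name your subclass and look for binding information about it. If there is none, line up your Fc against human IgG1 and examine where proteins A and G make contact, at the junction of CH2 and CH3. If the protein A site is mostly preserved, try protein A, even with a few substitutions. You can typically elute at pH 3.0 instead of 2.7, and you should neutralise at once.

An alignment proves nothing about recovery, so keep your flow-through. Compare its heavy chain with the load and eluate, ignoring spare light chain. Change resin when plenty of intact antibody escapes a column that you have not overloaded.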